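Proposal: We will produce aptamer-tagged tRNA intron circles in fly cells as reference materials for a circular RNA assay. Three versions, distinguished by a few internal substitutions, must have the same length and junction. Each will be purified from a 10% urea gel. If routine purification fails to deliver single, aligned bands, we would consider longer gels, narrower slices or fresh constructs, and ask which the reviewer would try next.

Review: All three options treat uniform migration as the test of uniform length. A separation that responds to several properties can split material that is identical in the one you care about. Small rings are particularly suspect, because they may resist complete unfolding.

Your identifying substitutions could give each standard its own mobility. A longer gel might then only widen the gaps, narrow slices could throw away correct product, and new constructs could shift again. You might conclude that the cells cut imprecisely while holding exactly the material you specified.

With this type of reporter, substitutions can cause a repeatable slowing without any junction change, and a preparation with one junction can resolve into two bands. Alternative conformations or base modifications are the most plausible causes. Neither is established, and the size of a shift cannot be forecast.

The next step should be to identify the bands. Excise each separately, reverse transcribe it, and amplify with divergent primers. A product ladder spaced by the circle's length would support circularity. Sequence the products and compare each with the circle predicted from unchanged cuts. Bands that match meet your stated specification, aligned or not. Attribute a band to miscleavage only if its junction differs.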